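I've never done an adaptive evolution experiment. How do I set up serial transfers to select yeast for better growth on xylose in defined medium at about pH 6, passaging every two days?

First check that your strain grows at least slightly on xylose, since ordinary S. cerevisiae needs an engineered pathway, ideally integrated.

Start four to six independent 20 mL cultures in 100 mL flasks, using YNB with ammonium sulfate, 20 g/L xylose and 100 mM MES at pH 6. Shake at 30 °C and 200 rpm alongside an uninoculated control.

Every two days, record OD600 and dilute to 0.1, checking spent medium pH occasionally. If it falls too far, try 2.5 g/L each of ammonium sulfate and filter-sterilized urea, whose pH effects largely cancel on glucose, and check growth and pH on xylose before switching. If growth is barely detectable, wait longer or temporarily add 1 g/L glucose. Once cultures saturate before transfer, lower the inoculum to keep selecting for speed.

Freeze the ancestor and weekly samples in 15% glycerol, checking for contamination each time. After 100 to 200 generations, typically two to three months, compare isolated clones with the ancestor.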